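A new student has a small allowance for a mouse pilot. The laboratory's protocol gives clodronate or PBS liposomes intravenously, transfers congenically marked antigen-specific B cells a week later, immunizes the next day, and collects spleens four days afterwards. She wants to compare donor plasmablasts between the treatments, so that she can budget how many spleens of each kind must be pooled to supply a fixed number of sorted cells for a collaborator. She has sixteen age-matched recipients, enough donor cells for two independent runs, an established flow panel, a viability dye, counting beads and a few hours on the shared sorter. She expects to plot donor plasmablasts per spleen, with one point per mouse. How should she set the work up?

Clodronate does more than remove the macrophages that clear cells and antigen. It can also deplete some dendritic cells and disturb the marginal zone, and these compartments recover at different rates. A week later, donor engraftment and antigen delivery could both be altered. PBS liposomes, for their part, are taken up by phagocytes and may not be inert. These effects would complicate a claim about mechanism, but the collaborator's spleens will receive the same treatments, so they are simply part of the yield being estimated. Untreated controls or depletion checks would spend resources without improving the budget.

A change in spleen cellularity could make percentages misleading, but counting beads and a per-spleen readout already deal with that. The congenic marker separates donor from host plasmablasts even as surface immunoglobulin falls, and the viability dye excludes sticky dead cells. Variation between donor preparations could masquerade as a treatment effect only if treatments were unevenly divided between runs.

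The more credible risk lies in the sorter, which discards and damages cells while purifying them. Plasmablasts are fragile, and a bead-based count describes what was in the suspension, which may considerably exceed what reaches the collection tube. Losses could also differ between treatments if one gives rarer targets or more debris. Some shortfall is very likely, although its size is hard to predict.

She should run the protocol unchanged in two independent experiments, each with four randomly assigned mice per treatment, and plot live donor plasmablasts per spleen with the runs distinguished. The sorter hours should go to sorting a known fraction of each treatment's pooled suspension in each run and counting the viable cells recovered. The collaborator's target, divided by the recovery-adjusted yield per spleen from that treatment's poorer run and rounded up, gives the number to pool.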